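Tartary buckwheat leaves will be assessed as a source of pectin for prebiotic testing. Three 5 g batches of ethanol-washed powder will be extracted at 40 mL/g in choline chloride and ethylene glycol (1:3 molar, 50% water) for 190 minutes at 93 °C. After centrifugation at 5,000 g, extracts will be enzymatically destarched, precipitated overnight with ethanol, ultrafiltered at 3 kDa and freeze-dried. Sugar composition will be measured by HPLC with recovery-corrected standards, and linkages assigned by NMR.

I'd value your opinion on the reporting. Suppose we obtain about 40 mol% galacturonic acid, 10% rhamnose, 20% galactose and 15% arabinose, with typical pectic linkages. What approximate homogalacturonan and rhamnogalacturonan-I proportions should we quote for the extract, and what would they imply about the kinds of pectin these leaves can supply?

Your HPLC measures released sugars regardless of their parent polymer, so arabinogalactan proteins or hemicelluloses could contribute galactose and arabinose. If rhamnogalacturonan-I (RG-I) were absent, though, you would expect little rhamnose and no alternating rhamnose-galacturonic acid backbone by NMR. Buckwheat's abundant rutin could supply rhamnose, but ethanol washing, precipitation and ultrafiltration should remove nearly all of it, and its terminal rhamnose differs from the 2-linked and 2,4-linked residues of pectin. Other polymers might modestly inflate the estimate without explaining it away.

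Could the solvent have created this composition? Three hours at 93 °C may shorten chains, remove esters and trim some arabinose, but aqueous choline chloride and ethylene glycol will not plausibly build new pectic sugars or linkages. Extraction can shift the proportions recovered, while the domains themselves come from the leaf.

I would quote about 30 mol% homogalacturonan (GalA − Rha) and 55 mol% RG-I including side chains (2 × Rha + Gal + Ara), labelled as estimates from sugar composition. The leaves can therefore supply both types, and this process yields an RG-I-rich pectin suitable for prebiotic testing. Attach the percentages to the extract, since some pectin, particularly calcium-bound homogalacturonan, may remain in the residue.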